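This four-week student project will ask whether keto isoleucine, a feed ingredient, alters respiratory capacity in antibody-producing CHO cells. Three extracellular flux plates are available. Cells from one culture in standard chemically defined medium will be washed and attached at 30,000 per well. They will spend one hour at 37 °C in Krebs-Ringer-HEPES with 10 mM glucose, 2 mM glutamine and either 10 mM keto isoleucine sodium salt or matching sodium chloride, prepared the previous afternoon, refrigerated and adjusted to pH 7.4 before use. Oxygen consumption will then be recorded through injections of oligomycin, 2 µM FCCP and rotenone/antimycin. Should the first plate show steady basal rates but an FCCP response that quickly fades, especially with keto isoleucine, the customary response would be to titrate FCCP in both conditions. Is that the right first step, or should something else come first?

A response that rises and then fades is typical of too much FCCP, but with only three plates we should see whether anything else explains it better. Could the buffer have spoiled overnight? Glutamine and the keto acid should lose little in one refrigerated night, and we reset the pH. The sodium salt adds osmolarity, but our sodium chloride matches that. Steady basal rates argue against cells dying or detaching beforehand, and 30,000 CHO cells are unlikely to exhaust the oxygen.

Now consider what keto isoleucine does besides feeding cells. It uses monocarboxylate transporters, draws on glutamate through transamination, and at millimolar levels can inhibit 2-oxoglutarate dehydrogenase. Any of these might limit respiration only under high demand, so the stronger fade could be the effect we want to measure. We cannot tell while the control also fades. Adding pyruvate might sustain the response, but we already supply glucose and glutamine, and another fuel could mask that effect.

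What about the wash? It leaves cells in a buffer with no protein to bind FCCP, so 2 µM may well be past the optimum, and that optimum may differ between conditions. Oligomycin also leaves cells dependent on glycolytic ATP, which can depress the later maximum. However, both groups receive it and have ample glucose, so it is a weaker suspect than an untested uncoupler dose.

Nothing here needs to come before the titration, and we can be fairly confident in that order, though not yet in the cause of the fade. Let's use the second plate to titrate FCCP in both conditions, say from 0.125 to 2 µM in separate replicate wells, and the third to compare them at the dose giving each its highest sustained rate.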